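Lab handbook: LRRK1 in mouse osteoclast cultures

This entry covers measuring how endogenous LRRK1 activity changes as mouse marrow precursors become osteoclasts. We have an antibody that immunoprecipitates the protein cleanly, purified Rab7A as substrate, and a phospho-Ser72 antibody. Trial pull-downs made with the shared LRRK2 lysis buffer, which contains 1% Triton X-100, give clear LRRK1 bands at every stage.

The borrowed LRRK2 buffer is the detail that matters. Triton can deliver a normal amount of LRRK1 with little activity, so clear bands do not validate the preparation.

1. Lyse on ice with 0.3% CHAPS instead. It keeps activity nearer the recombinant enzyme's, as does 1% digitonin at greater expense.
2. Pilot both CHAPS and Triton on matched cultures, including recombinant LRRK1 as a standard. The evidence is sparse and concerns overexpressed protein in human cells, so osteoclasts may differ.
3. Wash twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl, and once in kinase buffer. Omit Triton to avoid reintroducing the problem.
4. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Fixed conditions make stages comparable.
5. Blot and report (phospho-Rab7A / total Rab7A) / LRRK1 signal, because kinase abundance may change during differentiation.
6. Keep Triton for direct blots of cellular phospho-Rab7A, since CHAPS and digitonin extract around half as much of it.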